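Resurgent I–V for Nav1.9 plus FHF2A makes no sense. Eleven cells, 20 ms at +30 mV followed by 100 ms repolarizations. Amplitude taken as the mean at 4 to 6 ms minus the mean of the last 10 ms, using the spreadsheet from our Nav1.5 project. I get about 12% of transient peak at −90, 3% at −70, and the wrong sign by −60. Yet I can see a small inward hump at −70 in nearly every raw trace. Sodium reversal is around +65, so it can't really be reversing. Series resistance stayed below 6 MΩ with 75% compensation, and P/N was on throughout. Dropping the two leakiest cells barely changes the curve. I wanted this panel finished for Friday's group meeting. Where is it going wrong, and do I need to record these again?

Subtracting the last 10 ms is almost certainly the problem, and you shouldn't need to record again. Nav1.9's resurgent current peaks at about 2 ms, while a separate current, probably window current, builds over tens of milliseconds even without FHF2A. Subtracting that shrinks your hump at −70 and flips the sign at −60.

For Friday, reanalyse all eleven cells:

- Zero on the holding current before the prepulse.
- Find the early hump on averaged traces, then measure each cell in a fixed window, without subtracting late current. Your 4 to 6 ms is usable but misses the peak, so start earlier if control tails have decayed.
- Plot late current separately. Window current should track the overlap of your activation and inactivation curves with FHF2A.

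Check one −60 trace first, where the late window should be more inward than the early one. If it isn't, inspect the formula and P/N subpulses. Label the panel "early repolarization current" until controls without FHF2A show how much is resurgent.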